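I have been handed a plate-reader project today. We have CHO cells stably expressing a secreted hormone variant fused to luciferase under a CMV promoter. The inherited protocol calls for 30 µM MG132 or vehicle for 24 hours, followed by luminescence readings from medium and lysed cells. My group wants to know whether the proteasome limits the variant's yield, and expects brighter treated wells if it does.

A full day at 30 µM is what catches my eye, because nothing in this protocol checks synthesis during that time. CMV does not shield the transcript from MG132. The mRNA could fall, leaving cells and medium severalfold dimmer even if the variant is a proteasome substrate.

At steady state, P = t × m / (d + s), where P is cellular protein, m is mRNA, and t, d and s are the translation, degradation and secretion rate constants. If secretion dominates, reducing d gains me little, while halving m roughly halves P. A luminometer is as exposed to this as a blot.

1. I will pilot 1–10 µM for 2–8 hours with matched vehicle, keeping the mildest treatment that accumulates polyubiquitin and preserves viability and transgene mRNA. If the signal is weak, I will improve detection before lengthening treatment.
2. Every condition gets sister wells for RT-qPCR, which is the essential addition. Construct DNA amplifies too, so I need DNase and controls without reverse transcriptase. After checking reference stability at equal RNA input, I will calculate 2^(−ΔΔCt).
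3. I will read lysate and medium, and blot the insoluble pellet, since aggregated fusion may give no light.
4. I will compare protein and mRNA fold changes. If both drop, the plate cannot settle the question, and I will measure turnover with a short chase.
5. I will express an unrelated reporter from the same vector. If its mRNA drops too, I will suspect a promoter-level or global effect, without assuming any particular pathway.
6. I will repeat with epoxomicin. Slower protein loss with both drugs in viable cells would support proteasomal degradation.

These are precautions rather than a proven fix. Evidence for the reversal is slim, and MG132 boosts CMV expression in some systems, so my own RNA measurements must give the direction.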